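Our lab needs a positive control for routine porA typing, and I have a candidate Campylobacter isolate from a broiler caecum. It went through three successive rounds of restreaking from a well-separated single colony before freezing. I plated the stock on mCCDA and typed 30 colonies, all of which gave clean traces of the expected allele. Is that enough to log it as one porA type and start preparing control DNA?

The standard reading is that matching colonies indicate one predominant type, and its weakness is that it speaks only for colonies you can pick. When caecal contents are plated, several types may grow together while only one turns up in the picks. Describing such a sample takes deep amplicon sequencing of the contents and a whole-plate sweep.

Your stock, however, has been through three single-colony purifications. Those steps removed the original gut mixture, leaving no realistic pool of competing types for picking to favour or miss. The standard reading is appropriate, so proceed as planned.

1. Log the stock as a purified isolate of the expected porA type, with its restreaking history and the 30 matching results.
2. If your form requires a number, give the 95% upper limit for other types among its colonies as 1 − 0.05^(1/30), or about 9.5%. The purification history is your stronger evidence.
3. Prepare the DNA and confirm the batch with your routine typing reaction.

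You need no deep sequencing. Just keep the record about this isolate, since its abundance in the original bird is unknown.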